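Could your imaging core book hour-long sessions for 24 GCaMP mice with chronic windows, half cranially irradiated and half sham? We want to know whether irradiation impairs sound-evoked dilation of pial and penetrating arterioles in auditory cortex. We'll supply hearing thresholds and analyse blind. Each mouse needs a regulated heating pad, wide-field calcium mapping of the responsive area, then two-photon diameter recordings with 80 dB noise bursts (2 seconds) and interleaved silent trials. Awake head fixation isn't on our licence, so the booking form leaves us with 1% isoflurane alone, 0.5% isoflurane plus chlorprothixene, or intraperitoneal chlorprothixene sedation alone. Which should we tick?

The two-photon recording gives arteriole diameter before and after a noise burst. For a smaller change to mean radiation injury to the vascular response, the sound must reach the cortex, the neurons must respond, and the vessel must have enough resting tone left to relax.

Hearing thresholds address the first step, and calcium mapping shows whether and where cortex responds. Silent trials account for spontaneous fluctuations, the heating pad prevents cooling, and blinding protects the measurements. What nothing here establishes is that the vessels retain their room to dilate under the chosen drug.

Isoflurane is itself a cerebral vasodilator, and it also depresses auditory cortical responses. But is the alternative any kinder to vessels? Chlorprothixene antagonises alpha-1 adrenergic receptors, among others, so it too could disturb arteriolar tone, and it appears in both remaining options. Either drug might flatten the sham response and hide an effect of irradiation. I cannot reason my way to which one does so at these doses.

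Here the choice has to rest on experimental findings. Under chlorprothixene, sound-evoked dilation can all but disappear even though the wide-field calcium response looks nearly normal. Under about 1% isoflurane, resting dilation can be slight and the evoked response can remain strong, although it arrives later. The support for this is limited, and not all laboratories get the same result, so I would want to see the vessels respond before committing the cohort.

I would tick 1% isoflurane alone and leave out chlorprothixene entirely. Start with two or three shams, let resting diameter settle after induction, and compare noise trials with silent ones over a window long enough to catch a delayed peak. Book the rest once those mice show clear dilation.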